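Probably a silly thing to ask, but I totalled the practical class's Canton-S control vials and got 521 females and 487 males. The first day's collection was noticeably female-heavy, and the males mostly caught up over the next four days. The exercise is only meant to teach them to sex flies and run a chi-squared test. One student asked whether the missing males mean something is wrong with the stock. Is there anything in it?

No, those counts are just what a healthy stock gives. With 1,008 flies you expect 504 of each sex, and you're only 17 away from that. Chi-squared is 2 × 17²/504, or 1.15, with one degree of freedom, giving p of about 0.28. That is well short of the 5% critical value of 3.84, and a true 1:1 ratio would produce a gap at least this large in more than a quarter of classes.

The first day's excess is normal too. Females develop slightly faster and tend to emerge first, and the males then catch up, as you saw. Stopping before the last pupae have emerged can therefore leave a small female surplus.

You could tell the student that there's no evidence any males are missing, just as 521 heads in 1,008 tosses wouldn't make you suspect the coin. It would have taken about 536 of either sex to reach significance.

It's a good question to share with the class. Have them test the first day alone and then the total, to see how the timing of a sample can bias it. Next time, keep counting until the vials stop producing, but finish by about day 18 at 25°C to exclude the next generation. Have them check for sex combs as well, since pale, newly emerged males are easily mistaken for females.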